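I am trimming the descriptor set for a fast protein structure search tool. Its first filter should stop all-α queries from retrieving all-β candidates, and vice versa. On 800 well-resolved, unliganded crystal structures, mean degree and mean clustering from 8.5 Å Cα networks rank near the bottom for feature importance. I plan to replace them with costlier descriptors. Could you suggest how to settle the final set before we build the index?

Dropping them now would discard two cheap, useful features because of the radius you calculated them at. At 8.5 Å, both architectures are rich in triangles. Near 5.5 Å, triangles survive mainly in helices, which probably explains why the classes then pull apart. Your ranking speaks only for 8.5 Å.

Lock away a test set of whole families. For the remaining structures, recompute both features at radii spanning 5.0 to 8.5 Å, with adjacent residues linked. Sample every 0.1 Å under 6 Å, because a whole-ångström grid can skip the useful region, and at 5.0 Å the graphs are almost bare chains.

Train a two-feature logistic classifier per radius, select the radius by cross-validation, and note how far it can shift before performance suffers. Repeat your feature selection there, admitting expensive descriptors only if they improve on this pair.

Finally, measure errors for each class on the locked families before indexing. Let α/β and α+β entries bypass the filter, as these two features cannot set them apart.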